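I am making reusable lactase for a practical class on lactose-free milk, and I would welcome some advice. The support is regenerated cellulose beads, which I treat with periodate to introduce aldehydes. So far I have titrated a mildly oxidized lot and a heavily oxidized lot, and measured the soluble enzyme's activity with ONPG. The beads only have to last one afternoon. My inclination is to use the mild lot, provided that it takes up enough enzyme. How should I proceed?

Your inclination is sound. The time to distrust light activation is when the underlying material is hydrophobic and captures protein without any reactive groups, as lignin does. Enzyme can then bind completely and lose nearly all its activity, probably through contact with the uncovered surface, and heavier functionalization or a coating is the better starting point. Regenerated cellulose is a water-loving material with low general protein adsorption. You have no lignin-like surface to cover, and heavy oxidation may weaken the beads or tie the enzyme down at too many points.

First, rinse the mild lot thoroughly, because leftover periodate can damage protein. Equilibrate it in an amine-free buffer that suits your lactase, such as phosphate near neutral pH.

Second, add a known amount of enzyme, for example 5 mg per gram of beads, and tumble the mixture gently in the cold overnight. Stand a tube of enzyme alone beside it to check stability.

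Third, collect the liquid and measure its activity and protein content. Subtract the remaining activity from the activity offered, and divide by the activity offered. This is your immobilization yield.

Fourth, wash until the rinses no longer turn ONPG yellow. The imine links are reversible, so if enzyme keeps leaking, stabilize them with borohydride, trying a small portion first.

Fifth, assay a weighed sample of beads and record units per gram, which tells you how much to give each student. Units per milligram of bound protein, divided by units per milligram of soluble enzyme, gives the fraction of activity retained.

Finally, rehearse the practical by passing several portions of milk over the same beads and measuring glucose. If the signal is clear and holds up for an afternoon, you are finished. Turn to the heavily oxidized lot only if too little enzyme stays attached.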